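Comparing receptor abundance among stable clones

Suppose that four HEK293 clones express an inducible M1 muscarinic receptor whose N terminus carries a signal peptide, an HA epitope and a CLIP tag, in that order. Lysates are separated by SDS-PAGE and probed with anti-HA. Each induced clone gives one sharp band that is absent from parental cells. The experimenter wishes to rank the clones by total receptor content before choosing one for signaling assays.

Such a band can arise from immature receptor alone. With this tag arrangement, anti-HA can miss the predominant mature, N-glycosylated form even after denaturation, and so misrank the clones. Probe instead with an anti-SNAP antiserum that recognizes CLIP, including a culture given about 6 µM tunicamycin throughout induction. On that blot, the mature band is the slower one that tunicamycin replaces with a faster, immature band. Subtract background and rank by (mature + immature) / loading signal. Evidence for this blind spot is narrow, so test your construct by comparing both antibodies on identical lysates.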